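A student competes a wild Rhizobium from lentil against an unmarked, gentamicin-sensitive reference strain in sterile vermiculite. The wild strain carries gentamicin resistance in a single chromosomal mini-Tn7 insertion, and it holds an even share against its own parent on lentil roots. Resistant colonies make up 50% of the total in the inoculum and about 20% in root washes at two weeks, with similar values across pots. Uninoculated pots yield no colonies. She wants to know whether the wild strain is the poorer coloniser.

**1. The resistance gene sits in the chromosome. Why does that matter for these counts?**

Selective plating undercounts a strain when its cells lose the marker while growing without antibiotic. This happens with plasmids in some wild rhizobia, even when the vector carries RK2 par genes. The plasmid-free cells vanish from the resistant count and are credited to the competitor. A mini-Tn7 insertion is copied and inherited with the chromosome, so there is no marker plasmid to shed. The comparison with the parent also shows no evident cost of the insertion. She can use her counts as they stand, with no retention assay or typing of sensitive colonies.

**2. How should she calculate competitiveness?**

She first converts colony numbers to counts per root system, allowing for dilution and plated volume. The resistant count represents the wild strain, and total minus resistant represents the reference, since the controls show no background organisms. Dividing resistant by total gives the starting share, p₀, and the final share, p. The competitive index is then:

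CI = [p/(1−p)]/[p₀/(1−p₀)]

Her rounded values give (0.2/0.8)/(0.5/0.5) = 0.25. She should calculate this for each pot, average the logarithms, and find a confidence interval with pots as the replicates. After transforming back, she compares that interval with 1, the value expected for equal competitors.

**3. What may she conclude?**

If the interval lies below 1, the wild strain is the poorer root coloniser under these conditions. Its ratio to the reference has fallen about fourfold in two weeks, and she should report that as a real disadvantage. If she also wants to know which strain forms more nodules, she must score occupancy separately, because colonisation and nodulation can differ.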